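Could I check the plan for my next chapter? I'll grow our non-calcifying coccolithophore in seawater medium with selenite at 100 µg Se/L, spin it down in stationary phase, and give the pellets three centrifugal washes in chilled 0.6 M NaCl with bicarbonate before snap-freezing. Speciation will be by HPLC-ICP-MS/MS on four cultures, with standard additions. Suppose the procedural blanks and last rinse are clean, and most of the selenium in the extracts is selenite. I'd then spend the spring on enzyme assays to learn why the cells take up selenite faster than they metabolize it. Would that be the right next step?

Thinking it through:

The enzyme work assumes that the extracted selenite was inside the cells. Standard additions address matrix effects, clean blanks argue against reagent contamination, and a clean last rinse makes dissolved carryover unlikely. Breakdown of organic selenium during extraction is possible, but is a less obvious source of a dominant selenite peak than the selenite supplied. None of these checks excludes selenite attached to a solid that pellets with the cells.

A non-calcifying strain has no coccoliths, which seems to remove the obvious solid. However, photosynthesis in a dense batch culture can raise the pH considerably by stationary phase, and seawater medium can then precipitate calcium carbonate, phosphates and, at high enough pH, magnesium hydroxide. Iron oxyhydroxides may also be present and bind selenite well. Such particles would follow the cells through every spin, and saline with bicarbonate would tend to preserve them. The rinse could be clean while bound selenite remained, ready for release during extraction. An ordinary blank would miss this because it never experienced the culture's rise in pH.

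At 100 µg Se/L, capturing even a small share of the supply could rival the true cellular pool, and all four cultures would agree. Mineral carryover is therefore a credible alternative, though its likelihood depends on the final pH and the medium's buffering.

Enzyme assays would be premature until a short localization experiment is done. Split fresh pellets between the usual wash and a brief, mildly acidic, isotonic chelating wash that leaves cells intact, measuring selenite in washes and extracts. Alongside, process cell-free selenite medium brought to the harvest pH. If selenite washes off or appears in the cell-free pellet, an external source is likely. If it stays with the cells and that control is clean, the spring's enzyme work is justified.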